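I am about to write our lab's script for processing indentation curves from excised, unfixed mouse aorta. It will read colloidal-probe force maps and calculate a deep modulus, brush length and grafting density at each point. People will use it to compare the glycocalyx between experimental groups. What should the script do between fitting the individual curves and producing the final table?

Have it display log deep modulus against log length for a few hundred curves before it averages anything. Aorta can contain both covered regions, with long, soft fits, and depleted regions, with short fits and moduli about fivefold higher. A combined mean makes a drop in coverage read as a drop in thickness. The short lengths themselves are more likely a by-product of depth-dependent cell stiffness than a true measure of leftover coat.

What follows depends on the plot. If it shows one long, soft population, the script can pool.

If it shows two, ask the user for a paired sample digested with hyaluronidase at 5 U/ml for 2 h. Should the centers move substantially, or curves fail to shift toward the short, stiff population, withhold the label "depleted" until the tissue has been stained for glycocalyx.

If curves shift and the centers stay similar, make classification the first thing it attempts. A two-component Gaussian mixture on the logged values is a reasonable implementation. For that branch, print covered fraction in its own column, and calculate length and grafting density from covered points only.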